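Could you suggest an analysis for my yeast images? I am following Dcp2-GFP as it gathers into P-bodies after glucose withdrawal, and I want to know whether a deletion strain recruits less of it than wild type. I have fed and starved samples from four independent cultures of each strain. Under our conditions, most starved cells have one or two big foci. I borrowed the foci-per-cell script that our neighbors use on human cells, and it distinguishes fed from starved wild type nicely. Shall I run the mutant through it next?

A focus appears when enough Dcp2 collects in one place, and further molecules can join it without creating another. Your mutant could thus recruit much less protein and still have one or two foci. The fed and starved controls show only that the script detects their appearance.

Before opening the mutant results, commit to two other readouts. One is the summed area of all foci in each cell. The other is mean GFP intensity within the foci divided by mean intensity in the rest of that cell's cytoplasm, leaving out the vacuole. This ratio helps allow for expression differences between strains.

Check that the borrowed size limits accept your biggest foci and that those pixels are unsaturated. Give cells without foci zero area, omit their undefined ratios, and report their proportion. Summarize by culture, then compare strains, with counts alongside.

Smaller, fainter foci would support reduced recruitment at your sampling time, even in equal numbers. I am extrapolating from limited evidence with mammalian parkin, so check that a briefer starvation gives intermediate values.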